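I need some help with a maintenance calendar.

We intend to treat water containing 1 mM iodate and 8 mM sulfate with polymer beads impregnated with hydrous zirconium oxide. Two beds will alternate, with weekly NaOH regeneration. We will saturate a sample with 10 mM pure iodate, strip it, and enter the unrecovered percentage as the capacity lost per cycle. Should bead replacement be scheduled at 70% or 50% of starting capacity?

Either date would rest on a loss measured under conditions the beds will never meet. What a sorbent refuses to release can depend on how much solute it was offered and what else was competing, and compounding a wrong loss magnifies the error. Your strong, sulfate-free stock may exaggerate retention. A 15% loss per cycle would have you discarding possibly healthy beads within about five cycles at either threshold.

On the plain amorphous oxide, the iodate that withstands alkali is not fixed, as a share or per gram. It follows concentrated pure loading and is largely absent after feed like yours, plausibly because sulfate competes for the irreversible sites. Your composite may do the same, but needs its own test.

Before choosing a threshold, cycle fresh beads several times with the real water at the planned contact time. Each time, load to a steady outlet concentration, rinse, strip with 0.1 M NaOH, rinse, and recondition with 0.1 M HCl. Record uptake and recovery, keeping the first cycle separate, and schedule replacement from the observed trend in uptake.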